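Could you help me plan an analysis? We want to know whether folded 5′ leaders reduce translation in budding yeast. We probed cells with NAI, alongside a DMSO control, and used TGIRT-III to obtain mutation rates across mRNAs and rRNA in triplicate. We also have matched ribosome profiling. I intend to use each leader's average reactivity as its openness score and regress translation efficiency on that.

Before fitting anything, make sure your score is not tracking adenine content. Yeast leaders tend to be A-rich, and adenine, usually a strong SHAPE responder, can be the faintest base with NAI and TGIRT-III. Open leaders could score as folded, so an effect of composition on translation could masquerade as an effect of structure or conceal one.

Start with positions that have at least 1,000 reads in each of the treated and control libraries. Subtract the DMSO rates, then divide the average increase at adenines by the average elsewhere, replicate by replicate. Check exposed, unpaired rRNA bases as well. This matters because the weakness is known from just one protocol and has no established size.

If adenine is faint but still reflects rRNA pairing, try base-specific normalization, retaining it only if agreement with the known structure improves. If adenine is uninformative, leave it out.

Most importantly, run the regression again with scores built only from C, G and U. Averaging over a leader does not cancel the bias. If the association disappears, do not yet attribute it to folding.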